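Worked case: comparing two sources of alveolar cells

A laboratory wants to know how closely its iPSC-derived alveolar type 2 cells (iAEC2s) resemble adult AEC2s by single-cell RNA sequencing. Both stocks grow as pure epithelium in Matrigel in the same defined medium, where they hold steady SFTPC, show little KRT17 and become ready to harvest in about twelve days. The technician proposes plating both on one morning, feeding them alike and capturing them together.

Use the matched design as proposed. Plate both populations in the same matrix lot, with replicate cultures, feed them on one schedule, and capture them at similar confluence around day twelve.

Identical treatment becomes misleading when primary cells depend on fibroblasts, as they do in CK+DCI, and iAEC2s are given the same feeders for symmetry. MRC5 cells can reduce iAEC2 SFTPC and induce a KRT17-positive subset within a week. That setting calls for feeder-free iAEC2s, plated about two weeks after the slower primary organoids.

Here, both stocks already retain their identity in one medium without fibroblasts, and they grow at a similar pace. Separate conditions or start dates would only add variables.

Sort live cells without selecting for SFTPC, inspect the clusters, and compare samples by Pearson correlation over roughly 3,000 variable genes. Score maturation within each cell cycle phase, since it declines as proliferation rises. Include uncultured AEC2s from the same donors as well, because even healthy organoids lose some maturation and immune gene expression.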